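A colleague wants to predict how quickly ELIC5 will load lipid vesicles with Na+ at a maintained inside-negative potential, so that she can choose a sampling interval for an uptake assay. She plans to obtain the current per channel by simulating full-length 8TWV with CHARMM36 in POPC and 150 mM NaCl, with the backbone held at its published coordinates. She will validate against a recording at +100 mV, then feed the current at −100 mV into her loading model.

The validation uses outward current, whereas the loading model uses inward current. For ELIC5 held at its cryo-EM coordinates, the first comes out right and the second comes out about fourfold low. Her check would therefore pass while the number she needs was wrong. For channels with their extracellular domains facing the bath, she would predict a quarter of the true initial uptake rate and might sample too slowly to catch the early rise.

She should change the structure to which the backbone is restrained, as follows.

1. Start with the backbone held at 5 kcal/mol/Å² for 5 ns. Remove that force gradually over 20 ns, and allow 25 ns of further equilibration.

2. Let four copies evolve for about 1 µs each at zero voltage with the backbone free. Retain the agonist with 0.25 kcal/mol/Å² restraints. This is the essential change, because it lets the extracellular domain, the source of the error, relax. Cutting that domain off would inflate conductance and spoil the uptake estimate in another way.

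3. Wait for the RMSD plateau, at around 500–600 ns, and pick two or more later frames with open, hydrated pores.

4. Hold each backbone to its chosen frame at 5 kcal/mol/Å². Collect three 150 ns trajectories at each of 0, ±100 and ±250 mV, and compare the two directions with recordings separately.

5. Convert the inward Na+ current to an entry rate by dividing its magnitude by the elementary charge. Each picoampere carries about 6.2 million ions per second. Multiply by the number of open channels in that orientation.

She can expect inward conductance close to experiment. Outward conductance will now be roughly 75% too high, so her original check would wrongly favor the unrelaxed model. She should use recorded values for any channels inserted backwards, and base the sampling interval on the relaxed inward current for the rest.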